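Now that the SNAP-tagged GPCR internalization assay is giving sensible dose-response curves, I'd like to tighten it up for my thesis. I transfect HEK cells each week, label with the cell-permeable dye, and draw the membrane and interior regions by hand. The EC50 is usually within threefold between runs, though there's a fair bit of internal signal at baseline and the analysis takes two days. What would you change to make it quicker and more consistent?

Switch to a cell-impermeant dye first. Your permeable one also labels receptor in the ER and Golgi, which probably explains most of the baseline internal signal. Threefold between runs is respectable for transient transfections, so you're refining a working assay.

I'd make the changes in this order:

1. Label with SNAP-Surface Alexa Fluor 647 or similar at about 1 µM for 15 to 30 minutes, then wash three times. If puncta appear before agonist, constitutive internalization is likely, and labeling at 4°C for an hour should suppress it. This needs an extracellular SNAP tag, so move yours to the N-terminus if necessary.

2. Automate the analysis in CellProfiler. Add Hoechst and a whole-cell stain, segment the cells (Cellpose helps with clumps), and measure the fraction of receptor signal inside a mask shrunk by about 1 µm. Check it against a couple of hand-scored experiments, then freeze the settings. Analysis should then take an hour or so of your time.

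3. Make a stable pool and sort for modest expression, since excess receptor can saturate the arrestin machinery. Freeze plenty of vials and use each for about ten passages. Meanwhile, analyze only cells within a fixed brightness range.

4. Standardize on poly-D-lysine coated 96-well plates, with eight to ten half-log doses in triplicate. Keep stimulation time constant, typically 30 minutes at 37°C, then fix in 4% paraformaldehyde so that imaging order doesn't matter.

5. Normalize each plate to vehicle and a maximal reference agonist. Fit each run separately and report mean pEC50 with confidence intervals from at least three independent days.

If you mainly need EC50s for many ligands and have a TR-FRET reader, consider the DERET assay, using SNAP-Lumi4-Tb with fluorescein in the medium. It gives live kinetics without any image analysis.

Run the old and new protocols side by side once, so you can show in your thesis how the earlier data compare.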